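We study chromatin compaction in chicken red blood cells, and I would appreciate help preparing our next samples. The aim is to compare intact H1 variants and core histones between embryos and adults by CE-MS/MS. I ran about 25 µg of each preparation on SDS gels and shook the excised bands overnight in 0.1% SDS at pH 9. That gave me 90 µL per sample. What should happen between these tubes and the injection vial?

Most people would reach for cold acetone first. With alkaline gel eluates, though, the H1 you want may vanish, while other histones acquire false proteoforms at +98 Da intervals, probably from acetone condensation products. A brief incubation on ice is no safeguard. Methanol/chloroform/water and gel filtration can also lose histones badly.

Choose trichloroacetic acid (TCA), which retains H1. Add 30 µL of 100% (w/v) TCA drop by drop to reach 25%, invert, and allow 30 minutes on ice. Centrifuge at 4 °C for 10 minutes at 10,000 × g. Acetone comes in only now, as two ice-cold 500 µL washes of the acidified solid, each followed by 5 minutes at 16,000 × g and 4 °C. Leave the tube open for 20 minutes, dissolve the residue in 100 µL of LC-MS water and evaporate under vacuum. Finish in 50 mM ammonium acetate, pH 9.

Experience with this is still narrow. Take a five-histone mixture through first, inspect its spectra, and compare input, eluate and pellet by gel. Correct your linker-to-core ratios with those recoveries, since TCA favors H1.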